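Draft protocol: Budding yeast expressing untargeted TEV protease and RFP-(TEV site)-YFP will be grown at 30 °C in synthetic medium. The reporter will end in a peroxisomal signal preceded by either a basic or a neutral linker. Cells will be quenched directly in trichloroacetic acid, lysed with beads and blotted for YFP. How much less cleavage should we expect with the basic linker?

Comments: Cutting in the lysate is the obvious fear, but the acid quench inactivates the protease first. However, the design treats a compartment as a refuge, although its entrance passes proteins with their partners attached. An attacker already holding its target can follow it into such a shelter.

TEV probably reaches the peroxisome interior this way, so imported reporter isn't necessarily safe. Basic residues generally improve import, yet you may see no reduction in cleavage, even with tenfold more reporter arriving uncut, and would wrongly dismiss the linker. Follow the released RFP, which lies in peroxisomes when import preceded cutting and in the cytosol otherwise.

1. Match reporter expression, and vary protease over about a hundredfold range, with a zero control.
2. Image live cells by confocal microscopy. YFP should always be punctate, as should RFP without protease.
3. Select one protease level that leaves measurable RFP in both compartments in both strains.
4. Mark peroxisomes by YFP, subtract background, and divide their mean RFP brightness by that of the cytosol. Prefer the linker with the larger ratio.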